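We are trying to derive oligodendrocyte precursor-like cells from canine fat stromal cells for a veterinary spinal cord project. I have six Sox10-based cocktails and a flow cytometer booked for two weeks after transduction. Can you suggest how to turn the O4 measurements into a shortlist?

Ranking by early O4 is customary, but Sox10 alone gives rat adipose cells O4 and extra growth without fully converting them. Use imaging instead, at about four and six weeks, since conversion in rat takes three to four weeks to emerge. Score 100 × small, branched cells positive for myelin-associated glycoprotein (MAG) / intact nuclei. Untreated rat cells lack MAG but already carry MBP, MOG, CNPase and O1. For dog cells, confirm the timing yourself, and trust MAG only if it stays rare in vector-only and Sox10-only wells.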